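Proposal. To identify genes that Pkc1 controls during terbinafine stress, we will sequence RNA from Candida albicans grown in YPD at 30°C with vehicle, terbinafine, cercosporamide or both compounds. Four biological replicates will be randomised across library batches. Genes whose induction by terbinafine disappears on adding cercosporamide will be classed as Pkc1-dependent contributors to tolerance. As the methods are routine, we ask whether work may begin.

Review. Batch effects, the standard objection to such designs, are dealt with by the randomisation.

My concern is that a response to one compound is to be explained by its disappearance when another is added. A response can vanish because the signal was blocked, or because the stimulus was weakened. Single-compound controls cannot separate these, since interference arises only in the mixture.

There is specific reason to fear a weakened stimulus here. Although genetically impairing Pkc1 sensitises cells to terbinafine, cercosporamide can fail to do so, and is reported to shield hypersensitive mutants from the drug. This hints at inactivation, but the mechanism is unsettled, and the evidence concerns growth rather than transcription. If it carries over, your doubly treated cells will simply experience less terbinafine stress. Many unrelated genes would lose their induction and be credited to Pkc1. That cercosporamide works with other ergosterol synthesis inhibitors does not clear it for this one.

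Please substitute staurosporine, and establish the pairing in a growth assay before making libraries. From a twofold series spanning about 5 to 1,000 ng/mL, select the highest dose that alone retains about 90% of growth. Run terbinafine gradients with and without it, and read OD600 at 48 hours. Less terbinafine should be needed for 80% inhibition, and no inhibitory concentration should permit better growth with staurosporine present. As it inhibits many kinases, include a Pkc1-impaired strain, and reserve the label "Pkc1-dependent" for genes on which that strain and staurosporine agree.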